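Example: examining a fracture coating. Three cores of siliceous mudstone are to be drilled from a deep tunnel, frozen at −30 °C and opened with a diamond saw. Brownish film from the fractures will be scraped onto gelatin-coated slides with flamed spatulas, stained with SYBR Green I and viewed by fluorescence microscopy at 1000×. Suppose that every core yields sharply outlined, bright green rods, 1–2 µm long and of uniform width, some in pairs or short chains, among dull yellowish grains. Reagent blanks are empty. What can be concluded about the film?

The first question is whether anything besides cells could give this image. SYBR Green I can adsorb to clay and silica, and mudstone minerals and organic matter can autofluoresce. Such material, however, tends to appear as irregular grains or diffuse haze of varying size, which fits the dull yellowish background. To explain the rods, it would have to mimic bright nucleic acid staining, uniform bacterial width and arrangement in pairs and chains, in all three cores. That is very unlikely.

The slides and reagents come next. Gelatin is a nutrient, and old coating solution or staining buffer can carry bacteria that would look just like these. Empty blanks, taken through the same preparation on coated slides, rule that out as a substantial source. Flaming makes the spatulas an unlikely source too. Freezing may rupture some cells, but it would lower the count and cannot create rods.

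Drilling and sawing are not covered by those blanks, and either could carry cells onto a fracture. The scale matters here. A field at 1000× covers only a few hundredths of a square millimetre, so readily finding rods in a smear implies roughly millions of cells or more per gram of scrapings. A residue of water containing roughly 10,000 to a million cells per millilitre would generally supply far fewer, and a saw mainly contaminates the cut face. Carry-over could account for occasional cells, but is a less likely explanation for a recurring population mixed through the coating. A sample of drilling water would check this if precise provenance is needed.

The film can therefore be concluded to contain microbial cells, most likely bacteria, among mineral grains, consistent with a biofilm on the fractures. The staining does not establish their identity, whether they were alive or active, or whether they produced the brown material. Those questions require sequencing, activity measurements and analysis of the matrix.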